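A biochemist rebuilding yeast DNA repair would naturally assume that the polymerase's background product persists as other proteins are added. Yet the mismatch sensor nearly abolishes it, possibly by taking up a sliding clamp that the polymerase needs.

Rapid test strips can disappoint similarly. When one antibody serves for both labelling and capture, extra label can fade the line, probably by covering the sites needed for capture. In each case, an addition seems to take something that another component depends on.

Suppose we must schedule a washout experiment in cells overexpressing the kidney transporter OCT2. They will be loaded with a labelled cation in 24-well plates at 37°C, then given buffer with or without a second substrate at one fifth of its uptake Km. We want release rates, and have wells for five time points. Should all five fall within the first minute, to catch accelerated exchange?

That schedule presumes that two users of one carrier will help each other. But sharing can leave less capacity for either. Here the transporter corresponds to the clamp or capture sites, and the added substrate to the competitor. Unlike those competitors, it can be concentrated in a separate compartment, so its dose may understate its influence. Release could slow, leaving most of the curve unsampled.

With the related OCT1, sumatriptan well below its uptake Km roughly doubles dobutamine retention within two minutes, possibly by blocking export from inside. Neither low outside occupancy nor unaffected uptake guarantees a small effect. For OCT2 this is a suspicion, so choose times that accommodate either direction. Sample at zero, 30 seconds, and 2, 5 and 10 minutes, and calculate treated-to-buffer retention ratios before fitting any rates.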